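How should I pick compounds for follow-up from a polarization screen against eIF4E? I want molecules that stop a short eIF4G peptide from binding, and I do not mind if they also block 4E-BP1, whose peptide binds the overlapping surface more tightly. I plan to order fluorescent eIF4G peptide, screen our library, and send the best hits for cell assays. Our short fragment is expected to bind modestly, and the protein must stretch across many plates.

Your shortlist depends on the tracer, and the tracer need not be the peptide you want to block. A weak one stays mostly free at economical protein concentrations, leaving little polarization for a hit to remove. In practice, a dye can also make a soluble peptide insoluble.

1. If you get the eIF4G conjugate, dilute it in assay buffer and compare fluorescence before and after centrifugation. Titrate the supernatant with active eIF4E, then compete with unlabeled peptide, including tracer-only and nonbinding controls. Keep it if it stays dissolved and gives a saturable, displaceable signal with protein you can afford.

2. Otherwise, label the 4E-BP1 peptide and check that it stays soluble. Shared key residues and eIF4E mutations that disrupt both interactions support the choice.

3. Titrate 0 to 4 µM eIF4E, with its site exposed, into 0.1 µM tracer to measure the dissociation constant (Kd). The amounts here suit a Kd near 0.4 µM and a low-micromolar competitor, so adjust them to your pair.

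4. Mix 0.1 µM tracer with enough protein for half-maximal binding, about 0.4 µM in that case. Add 0 to 40 µM unlabeled eIF4G peptide. Proceed only if it gives a sigmoidal fall and a nonbinding peptide does not. Do this in your screening plates, because the substitution is established in a spectrometer for Mif2 and Ame1 binding yeast Mtw1-Nnf1, and a new pair or screen needs validating.

5. Screen with unlabeled eIF4G peptide as the positive control on every plate, and retest hits across a range of concentrations.

6. Test whether those hits block eIF4G itself, for example by pull-down, since displacement does not prove identical contacts.

A substitute can miss compounds that spare 4E-BP1, but you do not need that selectivity. Send forward the compounds that both displace the tracer and block eIF4G binding.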